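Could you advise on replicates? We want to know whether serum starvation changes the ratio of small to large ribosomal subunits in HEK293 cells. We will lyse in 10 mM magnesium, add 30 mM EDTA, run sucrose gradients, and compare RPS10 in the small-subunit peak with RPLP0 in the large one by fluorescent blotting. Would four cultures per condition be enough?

Before counting cultures, notice that you measure each particle through one attached component, after a treatment that breaks attachments. Such treatments seldom stop at their target, and whatever comes off is scored as missing. Macrophages lifted from dishes by long, warm enzyme digestion stain weakly for the surface protein CD11b, probably because the harvest cuts it off.

Your harsh step is magnesium removal, which slackens rRNA and sheds proteins. Both peaks will read low, unequally, so you would infer a shortage of small subunits however many cultures you ran.

The evidence is qualitative, but 30 mM EDTA appears to move virtually all human RPS10 to the top of the gradient, away from 18S rRNA. Some RPLP0 also separates from 28S. Pilot matched treated and untreated lysates, keeping every fraction. Find the subunits by their rRNA and confirm that it is intact. Then take your ratio from 18S and 28S, and choose the number of cultures from its variation between independent pilots.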